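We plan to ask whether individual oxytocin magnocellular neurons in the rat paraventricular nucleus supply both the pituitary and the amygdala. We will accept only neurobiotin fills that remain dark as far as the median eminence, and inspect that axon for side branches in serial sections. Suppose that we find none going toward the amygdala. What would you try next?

Most people would blame a poor injection, but your acceptance rule makes that a less useful place to start. I would look at the assumption that all output passes through one trunk. Inspecting a trunk, however carefully, finds only the routes that branch from it. Anything leaving the source independently lies outside the search, and its absence from the results looks like evidence.

The neighbouring vasopressin magnocellular neurons can send several axon-like processes from the soma and proximal dendrites. The evidence is sparse and doesn't establish the same for oxytocin cells. But if yours are built similarly, an amygdala-bound fiber could be passed over as a dendrite, and you would wrongly call the cell purely neuroendocrine.

Check this in the same sections. At 100×, record everything leaving the soma and proximal dendrites, and withhold names until you have followed each process all the way. Look for long fibers of constant diameter or extensive thin beaded arbors, since a few beads prove little. Focus through each origin to confirm continuity, because tracer can enter a contacting cell's process. Keep separate counts of independent axon-like processes, collaterals and ambiguous beaded twigs.

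Then examine the amygdala itself for continuous filled tubes. Label can drop out at myelinated tracts and return beyond them, so pursue any fiber lost at the internal capsule, and report a connection across that gap as inferred.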